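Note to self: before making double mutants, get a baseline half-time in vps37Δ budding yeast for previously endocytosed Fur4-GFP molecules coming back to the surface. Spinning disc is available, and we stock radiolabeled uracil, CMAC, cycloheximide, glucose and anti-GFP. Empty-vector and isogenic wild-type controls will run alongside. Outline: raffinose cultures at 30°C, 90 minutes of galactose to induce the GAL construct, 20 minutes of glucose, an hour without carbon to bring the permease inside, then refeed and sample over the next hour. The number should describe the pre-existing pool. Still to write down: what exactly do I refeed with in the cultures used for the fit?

For the fit to describe the old pool, surface signal gained after refeeding has to come from molecules that were already inside. That makes cycloheximide tempting, but consider how much synthesis is left for it to block. Glucose shuts off the GAL promoter within minutes, and by refeeding, the cells are eighty minutes past that switch. Starvation can preserve some messages for later translation, but the twenty minutes in glucose come first, allowing much of the transcript to decay. A small residual contribution is possible. Late GFP maturation should also be minor, since most of the protein has had over an hour to become fluorescent.

Now consider what else would separate a drug-treated culture from one simply recovering from starvation. Cycloheximide raises internal amino acid levels, stimulates TORC1 and promotes ubiquitin-dependent endocytosis of permeases, including Fur4. Your surface signal reflects return minus removal, so faster removal changes both the plateau and the apparent half-time. The wild-type control would not reliably cancel this. Wild-type cells sort ubiquitinated permease into the vacuole, whereas vps37Δ cells, with impaired ESCRT-I, tend to retain it on endosomes, from which it may return again. The drug could therefore distort the two strains differently, and you would carry that distortion into every double mutant.

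The rest of the medium matters for similar reasons. Galactose would restart synthesis, and raffinose would give up active repression, while glucose restores carbon and keeps the promoter off. Uracil drives Fur4 downregulation, so it would deplete the pool you are following. Radiolabeled uracil has no place in these cultures either, since it is still substrate, and uptake would also count any untagged endogenous Fur4. That endogenous protein is invisible on the spinning disc, so its synthesis gives you no reason to block translation.

Refeed with the same base medium used for starvation, uracil-free, prewarmed to 30°C and containing 2% glucose, with no cycloheximide. Fit the return of surface GFP in those cultures.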